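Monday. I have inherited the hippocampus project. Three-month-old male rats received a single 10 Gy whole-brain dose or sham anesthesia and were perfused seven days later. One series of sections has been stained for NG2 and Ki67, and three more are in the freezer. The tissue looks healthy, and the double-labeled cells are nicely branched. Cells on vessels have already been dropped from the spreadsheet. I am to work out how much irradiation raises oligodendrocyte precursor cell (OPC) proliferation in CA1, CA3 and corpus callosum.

Before dividing one mean by another, I need to know what was counted. Dividing microglia can label for NG2 without any overt lesion, and most keep their branches. Dropping vascular cells dealt only with pericytes. At this age, dose and interval, I should expect roughly eight times as many dividing microglia, even if total microglial density falls. OPCs probably respond too, but the spreadsheet is likely to exaggerate their response. A second blinded counter would simply share the error.

So I need the frozen series.

1. I will stain Ki67, NG2 and Iba1 together in irradiated rats and age-matched shams. CD68 would miss too many microglia.
2. I will collect confocal stacks at about 0.5 µm steps and require labeling around each Ki67+ nucleus, because NG2+ processes often lie against microglia.
3. Every Iba1+ cell goes down as a microglial cell or macrophage, whatever its NG2 signal. This is the step that matters most. Only nonvascular NG2+/Iba1− cells count as presumptive OPCs.
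4. On additional sections, I will stain NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells should be PDGFRα+.
5. I will report both dividing populations per cubic millimeter for each region, stating age and time point.

How many dividing microglia carry NG2 is not well established, so I must measure c, the fraction of NG2+/Ki67+ cells that are Iba1+, in each group. Then corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham). This probably matters most in CA1 and CA3, since dividing OPCs start out about ten times sparser in gray matter.

If the spare sections will not stain, my label has to be "proliferating NG2+ cells, which may include OPCs and microglia." Even if they stain well, I cannot claim that the OPC population grew or made new oligodendrocytes.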